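A hasty reader of a Western blot takes the band that three suppliers' antibodies agree on to be the target protein. Yet the target may be a fainter band below it. If the antibodies recognise overlapping regions, all three can pick out the wrong band, probably by sticking to the same unrelated protein.

Likewise, several tree-building programs can place a freshwater bacterium in the same wrong genus, because each works from one slightly faulty alignment of gene sequences. In both cases, the investigator varies something while leaving the fallible step untouched.

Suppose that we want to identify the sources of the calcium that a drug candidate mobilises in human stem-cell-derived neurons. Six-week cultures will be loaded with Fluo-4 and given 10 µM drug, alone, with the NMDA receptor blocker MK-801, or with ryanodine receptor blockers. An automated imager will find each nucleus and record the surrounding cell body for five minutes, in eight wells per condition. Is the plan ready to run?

The blockers differ, but their effects are recorded in one place, and anything invisible there escapes both tests. The cell body corresponds to the overlapping antibody site and the common alignment. Its signal may be accurate, however, so the repair is to widen the measurement.

In cerebellar granule cells, a somatic rise can ignore MK-801 and vanish under store blockade despite substantial NMDA receptor influx, probably in neurites. In these human neurons that is only a suspicion, but the plan could wrongly credit everything to stores.

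Before running it, add several drug concentrations and separate masks for somata, neurites and all cellular area, confirming that each detects an NMDA response. Check any negative MK-801 result by adding ⁴⁵Ca with the drug for ten minutes, washing in ice-cold calcium-free buffer with 2 mM EGTA, lysing and counting. Subtract blocker-only controls. Evoked uptake that MK-801 prevents would establish receptor involvement, whatever the cell bodies show.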